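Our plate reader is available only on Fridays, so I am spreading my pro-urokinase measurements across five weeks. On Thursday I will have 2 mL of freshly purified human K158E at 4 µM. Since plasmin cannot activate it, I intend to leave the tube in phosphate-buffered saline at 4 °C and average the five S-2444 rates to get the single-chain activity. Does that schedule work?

It can, provided you add 10 mM benzamidine on Thursday. Despite resisting plasmin, K158E can be cleaved after residue 158, apparently by urokinase itself. A month in the refrigerator could raise the rate a few times over, so your average would largely reflect activated enzyme.

Every Friday, pass one portion through a size-exclusion column into inhibitor-free buffer, because leftover benzamidine lowers rates. Read it straight away and throw out the remainder. Support for this cleavage is modest and lasting protection is unverified, so compare each Friday with the first, and replace the batch if rates climb beyond replicate scatter.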